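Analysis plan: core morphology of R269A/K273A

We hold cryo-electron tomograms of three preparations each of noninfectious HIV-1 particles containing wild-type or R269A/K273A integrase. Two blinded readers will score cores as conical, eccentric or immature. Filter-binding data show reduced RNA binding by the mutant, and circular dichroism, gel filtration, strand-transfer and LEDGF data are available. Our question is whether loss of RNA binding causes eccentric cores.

The customary analysis would declare the mutant RNA-selective once those controls passed, then attribute excess eccentric cores to RNA. That reasoning misses host INI1/SMARCB1, which needs the same C-terminal residues and which none of the controls examines. R269A/K273A impairs both interactions similarly, as does K264A/K266A.

We will therefore measure binding of the GST-tagged C-terminal domain to His-SUMO-INI1(183–304) and biotinylated TAR in parallel Alpha assays, below saturation and at about 100 mM NaCl. Retention will equal (mutant − background)/(wild type − background). W235F will represent preservation of both interactions, and W235E their joint loss. Reciprocal competition will check the overlap, and co-immunoprecipitation will check full-length protein.

The interpretation is fixed in advance. We will use the term RNA-selective only if RNA binding falls while INI1 binding remains near wild type, allowing for replicate variation and the behaviour of W235F. If both fall, as expected, we will report any excess of eccentric cores as evidence that the shared surface matters. Assigning it to RNA will await a separating mutant or independent evidence.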